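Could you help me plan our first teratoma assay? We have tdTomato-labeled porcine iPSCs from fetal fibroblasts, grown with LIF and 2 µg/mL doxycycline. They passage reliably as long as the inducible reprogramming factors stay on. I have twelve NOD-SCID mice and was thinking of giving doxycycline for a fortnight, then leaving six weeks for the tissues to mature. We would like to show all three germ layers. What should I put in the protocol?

Spend most of those eight weeks on doxycycline. Your cells may need the factors even after forming a tumor, and withdrawal can halve its width within a week. Six weeks off could leave you with a false negative.

Keep the cultures induced until collection, then inject 1.5 million cells subcutaneously per mouse. Give six mice 2 mg/mL doxycycline in their water immediately, and follow six undosed mice for the same duration. Perhaps only half the dosed animals will develop tumors.

Above all, wait until a tumor is close to 10 mm before stopping the drug, staying within your humane limits. That may take seven weeks. Measure daily afterward and harvest on the seventh day, or as soon as the diameter halves or falls to 5 mm.

Alongside histology, look for βIII-tubulin, smooth muscle actin and SOX17 in tdTomato-positive cells. All can be detectable by then, although they do not prove complete reprogramming.

Evidence for this schedule is slim. If you need more mature tissue, pilot longer withdrawal in extra animals and choose the harvest day from their shrinkage curves.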